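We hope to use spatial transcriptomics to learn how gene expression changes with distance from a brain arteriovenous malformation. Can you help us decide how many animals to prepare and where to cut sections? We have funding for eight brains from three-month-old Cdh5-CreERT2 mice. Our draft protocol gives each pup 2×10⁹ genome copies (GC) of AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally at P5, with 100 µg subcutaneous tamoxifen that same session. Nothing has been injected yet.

Your distance gradients will depend most on the injection, which should be closer to 3×10⁷ GC. Estimate lesions per brain as GC/(1.6×10⁷). That predicts about two at my suggested dose, and by extrapolation over a hundred at yours. Although your amount is slight by gene-transfer standards, lesion formation requires very few successful events. Tissue far from one malformation would lie near another, and the mice might never reach three months.

The rule is only loosely established, so spend nothing on sequencing until you have compared 1×10⁷, 3×10⁷ and 1×10⁸ GC from your own preparation. Pick the level that leaves well-spaced lesions in healthy adults.

Then plan on at least twelve Cre-positive pups. This comes from 8/(0.8 × 0.85), assuming that four in five survive and 85% of those develop a lesion. Breed some extra, and include Cre-positive animals given empty vector and tamoxifen.

Do not cut at fixed coordinates. Lesions appear anywhere and can be under half a millimetre wide, so locate them throughout each brain and measure distance to the nearest one.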